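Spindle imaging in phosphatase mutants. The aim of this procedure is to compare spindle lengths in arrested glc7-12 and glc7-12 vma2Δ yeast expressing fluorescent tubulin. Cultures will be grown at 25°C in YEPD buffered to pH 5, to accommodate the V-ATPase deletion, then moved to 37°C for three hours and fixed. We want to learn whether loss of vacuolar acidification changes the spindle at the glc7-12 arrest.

1. Test whether 37°C stops the strain in this medium before collecting images. Buffering to pH 5 lets glc7-12 grow at 37°C, while the double mutant grows very poorly, so you could end up comparing cycling cells with stalled ones. Spot ten-fold dilutions of glc7-12 and wild type on buffered and unbuffered YEPD at 25°C and 37°C for at least three days. Mutant growth at 37°C only with buffer identifies suppression.

2. Shift wild type, both single mutants and independent doubles together in the same medium, because the doubles must be judged against how each single actually behaves.

3. Follow cell number, budding and nuclear division through and beyond the three hours, since plates cannot show whether a short shift produces arrest.

4. Assay phosphatase function directly if you intend to claim inactivation. Growth is an unreliable guide to activity, and even at pH 5, two hours at 37°C blocks Pma1 ubiquitination and internalization in the double mutant.

Unless both cultures demonstrably arrest, treat them as unsynchronized and compare spindles at matched cell-cycle stages.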